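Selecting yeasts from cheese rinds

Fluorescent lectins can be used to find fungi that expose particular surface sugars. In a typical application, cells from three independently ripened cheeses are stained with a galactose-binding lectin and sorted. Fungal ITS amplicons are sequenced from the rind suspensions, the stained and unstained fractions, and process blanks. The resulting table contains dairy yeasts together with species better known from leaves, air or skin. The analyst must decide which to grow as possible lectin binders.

Prepare two sets of candidates. For variants found in every suspension and above 0.1% in at least two, calculate f × p / u, where f is the proportion of events sorted as positive, p is relative abundance in that fraction, and u is relative abundance before sorting. Rank the means, checking that they do not track u.

Stopping here overlooks yeasts that become detectable only when the lectin concentrates them. Therefore, retain a second, unscored set of variants missing from the suspensions but recurring in positive fractions. Downgrade those similarly represented in blanks or in negative fractions of equal cell number. Without clean blanks, this set is less dependable. An unlikely habitat is insufficient grounds for removal, because a yeast that fell from the air may still bind.

Grow the species matching variants in both sets, since sequence data alone cannot confirm either. Measure staining by cytometry at the sorting concentration and over a titration, with unstained and detection-reagent controls, and require inhibition by galactose. Failure to stain may reflect strain or medium. Success establishes binding, but membership of the rind community needs separate confirmation, for example by targeted qPCR.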